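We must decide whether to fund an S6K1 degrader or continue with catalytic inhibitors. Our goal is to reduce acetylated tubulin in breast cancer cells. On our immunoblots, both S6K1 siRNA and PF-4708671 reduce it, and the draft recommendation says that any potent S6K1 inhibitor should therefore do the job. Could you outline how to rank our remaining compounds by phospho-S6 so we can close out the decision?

That ranking could select the wrong compounds. Agreement between siRNA and PF-4708671 does not show that acetylation depends on catalysis. The compound also causes Thr389 hyperphosphorylation, so both treatments may remove a dephosphorylated pool of S6K1 that supports acetylation. Consider that mTORC1-suppressing stress silences the kinase too, yet lowers Thr389 phosphorylation and generally increases acetylation.

Begin by titrating each candidate for about three hours beside vehicle and PF-4708671. Measure phospho-S6, phospho-Thr389 and acetylated tubulin, each over its total protein and then relative to vehicle. Rank on acetylation itself. At comparable phospho-S6 suppression, ask whether its loss follows the gain at Thr389.

Next, put the leading compounds on S6K1-null cells, where a further decrease would indicate another target. Watch for S6K2 compensation.

Finally, compare rescue by wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1. Kinase-dead rescue would argue that blocking catalysis is insufficient and strengthen the degrader's case.

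The pool explanation is still a hypothesis, so keep both programs open until these checks are complete.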